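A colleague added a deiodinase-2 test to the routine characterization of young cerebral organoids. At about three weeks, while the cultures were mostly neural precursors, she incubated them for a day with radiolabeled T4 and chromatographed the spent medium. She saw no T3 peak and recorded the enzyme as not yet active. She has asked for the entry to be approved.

The entry should wait for a measurement in broken tissue. Her test requires T3 to be made, escape degradation and leave the cells, and young organoids can fail it while containing active enzyme. Intracellular binding is a plausible but untested reason, and destruction by deiodinase-3 is another.

She should sonicate age-matched pools in ice-cold phosphate buffer (0.1 M, with 1 mM EDTA and 0.25 M sucrose) and reserve a protein sample. A reasonable first reaction contains 50–100 µg protein, 20 mM dithiothreitol, 1–2 nM T4 and about 100,000 cpm of freshly purified outer-ring ¹²⁵I-T4 in 200 µL. It also needs 10 nM unlabeled T3 as a competitor for deiodinase-3. After 1–3 hours at 37°C, she should extract the complete mixture with two volumes of cold methanol and chromatograph the cleared extract alongside tissue-free blanks.

Provided conversion is linear and below 20%, enzyme capacity equals twice the net fraction of counts in T3, times pmol T4, per mg protein per hour. Meanwhile, the record should say only that T3 release was undetectable.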